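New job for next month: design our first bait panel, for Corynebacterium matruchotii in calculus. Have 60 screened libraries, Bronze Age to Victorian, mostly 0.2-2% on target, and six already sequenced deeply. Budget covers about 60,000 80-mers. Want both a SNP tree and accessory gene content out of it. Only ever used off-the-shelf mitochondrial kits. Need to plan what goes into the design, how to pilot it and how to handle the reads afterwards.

I'd design against a pangenome. The genome is about 2.9 Mb and your baits cover 4.8 Mb end to end, so start with roughly 35,000 across the core (about 60 bp spacing) and 25,000 on accessory genes. Denser tiling of less core is better if fragments are very short.

Combine public genomes and good oral MAGs with separate assemblies from your six deep libraries, checked for contamination and damage errors. Your screening hits could include an unnamed relative, so first group genomes from across the genus at 95% ANI and check the groups against a marker gene tree. If yours span two species, bait both or choose one. Cluster genes at about 95% identity, keeping divergent alleles. Mask rRNA, tRNA, transposases and low-complexity sequence, and screen against human and other oral genomes, especially C. durum. Ask the vendor about boosting high-GC baits.

Pilot eight to twelve libraries spanning age and target content, including several deep ones, plus blanks. Capture individually at about 60 and 65 °C, comparing one round with two. Judge by unique coverage and agreement with shotgun gene calls. Check complexity with preseq first, as capture can't rescue exhausted libraries.

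Afterwards, merge reads, map competitively to one genome per ANI group using relaxed bwa aln settings, deduplicate and check damage. Analyse each species separately, since pooling can mimic gene gain or loss over time. Call SNPs at 5x or more with 90% agreement, trimming damaged ends. Calculus often contains several strains, so exclude heavily mixed samples and mask recombination before building the tree.

Call genes by breadth and depth relative to the core, with thresholds calibrated on the pilot. Unbaited genes are unknown rather than absent, so keep some library for shotgun sequencing.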